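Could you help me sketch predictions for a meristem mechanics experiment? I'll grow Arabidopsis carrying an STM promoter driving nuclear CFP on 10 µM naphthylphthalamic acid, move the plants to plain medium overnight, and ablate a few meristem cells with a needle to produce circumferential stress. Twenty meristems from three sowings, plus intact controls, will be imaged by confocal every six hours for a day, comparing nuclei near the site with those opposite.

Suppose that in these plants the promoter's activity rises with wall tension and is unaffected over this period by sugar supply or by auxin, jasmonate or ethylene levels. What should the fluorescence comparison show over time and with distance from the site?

The meristem epidermis behaves like a sheet under tension. A hole releases radial tension at its edge and concentrates circumferential tension, with the excess falling roughly as the inverse square of distance from its centre. Walls running around the wound therefore bear more load, while the opposite side barely changes.

Wounding also produces jasmonate, which could in principle mimic a local mechanical response. Here, however, the promoter is taken to be insensitive to it, as well as to ethylene, auxin and sugar, so neither these wound effects nor recovering auxin transport would directly induce it. Native STM expression is uneven, especially at emerging organ boundaries, but comparison with each region's starting signal and with intact controls should distinguish this from a wound-centred ring.

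Fluorescence should therefore rise in surviving nuclei around the ablation, most strongly in the first few cell rows, and decline to control levels with distance. Because CFP must be made and mature, a rough expectation is little change at six hours and a clear increase by 12–24 hours. The baseline-normalised near-to-opposite ratio should climb above one, possibly levelling off, while remaining near one in intact meristems.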